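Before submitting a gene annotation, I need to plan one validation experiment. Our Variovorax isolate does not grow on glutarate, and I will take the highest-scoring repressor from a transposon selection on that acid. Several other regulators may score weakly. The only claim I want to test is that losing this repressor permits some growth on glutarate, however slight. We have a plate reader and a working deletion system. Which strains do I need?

You need the wild type and an in-frame deletion of that repressor.

Extra constructs become relevant when the aim is vigorous growth on a substrate the parent cannot use. A huge pool score does not guarantee that, and in one Ralstonia strain robust glutarate growth takes a second repressor deletion. Your claim, however, is satisfied by slight growth, and it concerns one gene. A double mutant would not tell you whether losing that gene alone is enough.

Verify the deletion, wash the precultures, and inoculate both strains at the same density with glutarate as sole carbon source. Use replicate cultures and include wells without added carbon, so that you can distinguish a small real increase from carryover. Follow the curves long enough to see slow growth.

If the mutant reproducibly rises above both the wild type and its own no-carbon control, report that the deletion permits growth and say how much. If it does not, report that the clean deletion did not confirm the screen. Go ahead with those two strains.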